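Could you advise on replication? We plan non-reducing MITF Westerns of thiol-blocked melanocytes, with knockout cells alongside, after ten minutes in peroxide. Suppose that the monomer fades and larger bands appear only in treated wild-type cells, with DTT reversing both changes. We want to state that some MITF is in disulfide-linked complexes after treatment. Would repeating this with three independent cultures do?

Most reviewers would ask about cross-reacting bands, which your knockout answers.

I paused instead over using one antibody across different chemical states, since an obstructed site makes its owner look scarce. The receptor Siglec-1, for instance, is undercounted by one antibody when it binds neighbouring sugars. MITF probably suffers masking too: most can remain at monomer size, invisible until reduced. Assigning proportions therefore requires a diagonal gel, with reduction following separation.

But you're claiming only that some complexes exist. However much monomer goes unseen, it cannot create specific, DTT-sensitive upper bands.

Go ahead with three cultures on ordinary blots, each with and without DTT, and report the larger species if they recur.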